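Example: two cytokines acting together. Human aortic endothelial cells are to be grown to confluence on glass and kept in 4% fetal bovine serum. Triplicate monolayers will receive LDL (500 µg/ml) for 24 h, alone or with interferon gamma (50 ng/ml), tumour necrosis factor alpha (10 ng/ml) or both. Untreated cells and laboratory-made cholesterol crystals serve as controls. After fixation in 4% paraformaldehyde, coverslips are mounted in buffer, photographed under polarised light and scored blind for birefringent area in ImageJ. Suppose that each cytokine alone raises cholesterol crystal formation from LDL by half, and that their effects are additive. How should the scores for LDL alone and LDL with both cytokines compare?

Think of what one of your endothelial cells goes through. It takes up LDL over hours, hydrolyses the cholesteryl esters in lysosomes and accumulates free cholesterol, some of which crystallises. Tumour necrosis factor starts signalling within minutes, and the interferon response builds over the following hours. At 24 h, paraformaldehyde stops this processing. Your buffer mount then spares the crystals the alcohols and clearing solvents that would dissolve them, so they should still be there when you photograph them.

The cell could be injured by the two cytokines together and detach, taking its crystals with it. You would need to lose about a quarter of the crystal-bearing area to make the combination look like a single cytokine. A confluent monolayer in 4% serum is much more likely to be activated and elongated, but largely attached, after only 24 h. A glance at the same fields in brightfield will confirm that.

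I also considered whether the bright material might be something else, since polarised light picks up dust, dried salts and ordered lipid droplets. Unrelated deposits would have to be comparable in area to the LDL signal, or strongly cytokine-dependent, to distort the comparison much. Wet mounting avoids salt crystals, your untreated cells reveal the handling background, and your prepared crystals provide a reference for appearance. With such a heavy LDL load, I would expect debris to be a small contribution that slightly compresses the raw ratio.

You should therefore expect LDL with both cytokines to score about twice as high as LDL alone, after subtracting the untreated background. If LDL alone is 1, each cytokine adds 0.5, giving 1.5 for either alone and 2.0 together. A value of 2.25 would correspond to multiplicative effects. Your plan is suitable as it stands.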